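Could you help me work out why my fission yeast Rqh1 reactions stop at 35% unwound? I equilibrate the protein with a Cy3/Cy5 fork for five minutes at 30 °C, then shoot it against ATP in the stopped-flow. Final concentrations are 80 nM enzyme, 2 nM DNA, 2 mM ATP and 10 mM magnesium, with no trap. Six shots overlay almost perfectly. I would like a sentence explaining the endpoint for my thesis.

Writing that Rqh1 can unwind only 35% of this fork could blame the protein for a limit set by your mixing order. Starting preformed enzyme–DNA complexes with ATP can cost about half the attainable amplitude, and the shots will still overlay.

First, incubate Rqh1 with ATP and magnesium for the same five minutes at 30 °C, and shoot it against the fork. Repeat your original arrangement that day with identical final concentrations. Check that basal kcat × syringe enzyme concentration × incubation time is small relative to the ATP in that syringe.

Next, fit both traces with one or two exponentials, and compare the summed amplitudes and the rates. If the plateau rises, confirm that an ATPase-dead mutant shows no such gain. The effect is established for only one related helicase, so Rqh1 may behave differently. If the orders agree, move on to reannealing, inactivation and ATP depletion.

In your thesis, describe each endpoint as the multiple-turnover yield for that fork and that order of addition.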